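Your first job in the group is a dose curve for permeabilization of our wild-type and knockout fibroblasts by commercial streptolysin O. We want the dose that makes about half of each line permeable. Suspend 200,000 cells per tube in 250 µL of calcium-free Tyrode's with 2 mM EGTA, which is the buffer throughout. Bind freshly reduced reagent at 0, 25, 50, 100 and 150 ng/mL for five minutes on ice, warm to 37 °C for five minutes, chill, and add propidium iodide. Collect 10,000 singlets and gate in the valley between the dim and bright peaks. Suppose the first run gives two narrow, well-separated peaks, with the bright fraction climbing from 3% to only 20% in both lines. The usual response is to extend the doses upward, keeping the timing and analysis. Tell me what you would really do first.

A bright fraction of 20% could mean too little active toxin, or it could mean that permeabilized cells are being missed. Resealing is the obvious way to miss them, since propidium iodide is added only after the warm step. However, repair of streptolysin pores depends strongly on calcium entry, and calcium-free buffer with EGTA throughout, followed by chilling, should suppress it. The toxin binds cholesterol and needs no calcium, so the chelator should not hinder pore formation.

The gate could also mislead if the bright peak held only dead cells while permeabilized cells formed a dim shoulder. Two narrow, well-separated peaks give no sign of that, and large, persistent pores should admit dye readily. Wholesale disintegration of the responding cells is unlikely after so brief an exposure, particularly with the bright fraction still climbing.

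Calcium deprivation and chilling can themselves stress fibroblasts, but the 3% background shows that they cause little leakage here. The reductant accompanies the toxin and rises with dose, yet at typical dilutions it is unlikely to breach membranes in ten minutes. Residual serum could neutralize some toxin, and tube walls could adsorb some from protein-free buffer. Nothing specifically points to either, and both would mainly shift the curve toward higher nominal doses, as would incomplete binding on ice. Oxidation has already been addressed by fresh reduction.

What remains is the ordinary explanation. Commercial preparations vary considerably in activity per nanogram, and the required dose depends on cell type and density, so 150 ng/mL is no natural ceiling. Agreement between the lines at the foot of the curve also says little about whether their midpoints will agree.

The first step is therefore to extend the doses upward with the same timing and analysis, for example 0, 150, 300, 600, 1,200 and 2,400 ng/mL, and interpolate the dose giving 50% bright cells separately for each line. Confidence is high that this is the right next experiment, although the present data cannot say where either midpoint will fall.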